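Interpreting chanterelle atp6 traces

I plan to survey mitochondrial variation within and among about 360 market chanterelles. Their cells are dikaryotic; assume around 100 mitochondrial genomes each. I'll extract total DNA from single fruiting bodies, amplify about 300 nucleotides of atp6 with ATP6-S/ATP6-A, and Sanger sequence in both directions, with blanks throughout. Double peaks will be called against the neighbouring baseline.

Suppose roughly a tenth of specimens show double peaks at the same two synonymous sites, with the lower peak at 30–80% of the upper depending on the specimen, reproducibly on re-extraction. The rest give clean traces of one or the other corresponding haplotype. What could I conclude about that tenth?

Those specimens are very likely heteroplasmic, carrying both mitochondrial haplotypes within one fruiting body.

A nuclear insertion of atp6 could also amplify, but one or two copies per dikaryotic cell against 100 mitochondrial genomes would contribute roughly 1–2%, lost in the baseline. Your minor peaks represent roughly 23–44% of the combined signal, which would require dozens of nuclear copies. The variable proportions, and the occurrence of each haplotype alone in other specimens, also fit a mitochondrial mixture. Reproducibility on re-extraction argues against stray contamination or PCR error.

You can report detectable heteroplasmy in about 10% of specimens, treating peak heights as approximate haplotype proportions in the sampled tissue.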